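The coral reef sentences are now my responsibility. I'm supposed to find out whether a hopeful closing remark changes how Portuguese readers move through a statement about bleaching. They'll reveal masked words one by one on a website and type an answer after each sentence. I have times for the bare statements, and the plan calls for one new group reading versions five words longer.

Those five words worry me. Czech readers doing this online task with typed answers spend about a quarter less time on unchanged words when their group gets lengthened sentences. I can't assume that for Portuguese, but a similar gap would look like an effect of hope.

I'll drop the old baseline and pilot bare against neutrally extended statements, randomizing readers in the same week. If the confidence interval excludes any important gap, I'll run the original conditions together. Failing that, I'll first try equally long neutral endings as a concurrent control.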